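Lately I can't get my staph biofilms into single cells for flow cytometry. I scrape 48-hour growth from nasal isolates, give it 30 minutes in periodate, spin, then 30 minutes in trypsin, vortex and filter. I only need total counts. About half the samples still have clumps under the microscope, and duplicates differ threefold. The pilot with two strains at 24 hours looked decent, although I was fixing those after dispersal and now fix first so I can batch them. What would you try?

Go back to fixing after dispersal. Aldehyde fixation crosslinks cells and matrix proteins, making clumps much harder for trypsin to release. You can still batch by dispersing, fixing in 2% formaldehyde for 20 minutes, washing and refrigerating.

The other likely contributors are tougher 48-hour biofilms and matrix differences between isolates. Take two bad isolates and a pilot strain at 24 and 48 hours, and compare fixing first with fixing last. That separates fixation, age and strain in one experiment.

Add sonication too, since staphylococci cluster even without matrix. Start with 5 minutes in a bath, or three 10-second probe pulses at low power on ice, and use the setting where counts plateau. For stubborn isolates, replace periodate with dispersin B at about 40 µg/ml plus DNase I at 100 µg/ml for an hour at 37°C, with magnesium present, before trypsin. Periodate can leave PNAG-dependent S. epidermidis biofilms intact, though this varies between strains and labs, so compare both treatments on unfixed samples.

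Check under the microscope before filtering, because the filter removes clumps and their cells, which probably explains much of your threefold scatter. Minimise spins, add 0.05% Tween 20, sonicate briefly again before running, and count with a DNA stain and beads.

If some isolates never disperse, qPCR for a single-copy gene after thorough bead beating gives approximate totals, provided you remove extracellular DNA first.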